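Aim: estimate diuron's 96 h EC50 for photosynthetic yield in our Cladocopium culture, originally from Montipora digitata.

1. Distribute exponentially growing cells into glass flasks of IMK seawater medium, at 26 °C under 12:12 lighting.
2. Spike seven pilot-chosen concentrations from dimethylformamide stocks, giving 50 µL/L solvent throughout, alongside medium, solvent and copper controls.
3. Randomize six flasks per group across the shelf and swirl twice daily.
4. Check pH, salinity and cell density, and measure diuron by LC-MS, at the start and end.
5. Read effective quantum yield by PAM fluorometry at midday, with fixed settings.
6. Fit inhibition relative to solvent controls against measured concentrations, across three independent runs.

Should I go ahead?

Diuron blocks electron transfer out of photosystem II, so effective quantum yield is closely tied to its action. That yield also depends on ambient light and time of day, but midday readings, fixed settings and randomized shelf positions should keep groups comparable. Cladocopium tends to settle and stick to glass, which swirling limits, and yield is a ratio that is fairly insensitive to cell number when the signal is adequate.

Loss of diuron seems a small risk. It is reasonably stable in seawater over four days, adsorbs little to glass and acts far below its solubility limit. Your LC-MS measurements would reveal any drift. Dimethylformamide at 50 µL/L is only 0.005%, is equal across the dilution series and can be assessed by comparing solvent and medium controls.

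Growth could matter more, because controls will outgrow strongly inhibited cultures and might shade themselves or deplete inorganic carbon, lowering the reference yield. However, Cladocopium divides slowly, you start with exponentially growing cells, and final pH and density would expose a substantial problem. IMK contains EDTA, which binds copper and may weaken that control's response. This limits comparison with copper toxicity in other media, but EDTA should not appreciably bind diuron, and copper does not enter your fit. Your pilot-chosen series will itself show whether the assay detects inhibition.

Finally, diuron raises steady-state fluorescence towards the maximum. That is the real effect of closing reaction centres, so the resulting fall in yield is the signal you want. Using it as a stand-in for growth or survival would need more support, but your aim is the yield itself.

I would go ahead as planned. I am fairly confident that these risks are either small or covered by your checks, and that you will obtain a sound 96 h EC50 for this culture under your lighting and temperature.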